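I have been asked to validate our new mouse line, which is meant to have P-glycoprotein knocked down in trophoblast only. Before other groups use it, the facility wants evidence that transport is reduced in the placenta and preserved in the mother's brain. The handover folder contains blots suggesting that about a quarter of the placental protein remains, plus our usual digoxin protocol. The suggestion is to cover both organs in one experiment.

Digoxin would answer the brain question, but can it register a placental knockdown? Here the transporter is on the second of two syncytial layers, facing the first, and connexin26 pores join their cytoplasms. In the model, P-gp's effect shrinks by the factor 1/(1 + 2Pgj/Pdiff), with Pgj the junctional permeability and Pdiff the passive membrane permeability. Digoxin has a low Pdiff and, at 1.3 nm across, could fit a pore of about 1.4 nm. I could end up rejecting a perfectly good line.

So I will use paitclaxel, which is lipophilic and 1.6 nm in minimal projection diameter. It responds to brain P-gp as well, so one probe can still serve both organs.

Will the difference be visible? I need R/[1 + a(R − 1)], taking R as the steady-state plasma effect of full knockout and a as residual activity. With R around seven on day 17.5 and a at 0.25, I get nearly threefold. Digoxin would offer only about a 30% increase.

I will implant subcutaneous pumps on day 15.5, starting at 3 µg/h for 48 hours, and check for a plateau. At collection I want maternal brain, maternal plasma and fetal plasma. Whole fetuses would bring their own tissue P-gp into the result. Control fetal levels will be tiny, so the assay must manage 0.2 ng/mL.

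I must also reserve plasma from each genotype for equilibrium dialysis, then scale the fetal-to-maternal ratio by fetal over maternal unbound fraction. Matings need tight timing because fetal albumin climbs steeply over those days.

For attribution, I will measure MDR1A and MDR1B in dissected labyrinth and include full knockouts or inhibited dams. I should not demand an unbound ratio of one, since even knockouts fall short of it. The size rule rests on few drugs and an unproven route, so those controls will be my own test of the probe.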